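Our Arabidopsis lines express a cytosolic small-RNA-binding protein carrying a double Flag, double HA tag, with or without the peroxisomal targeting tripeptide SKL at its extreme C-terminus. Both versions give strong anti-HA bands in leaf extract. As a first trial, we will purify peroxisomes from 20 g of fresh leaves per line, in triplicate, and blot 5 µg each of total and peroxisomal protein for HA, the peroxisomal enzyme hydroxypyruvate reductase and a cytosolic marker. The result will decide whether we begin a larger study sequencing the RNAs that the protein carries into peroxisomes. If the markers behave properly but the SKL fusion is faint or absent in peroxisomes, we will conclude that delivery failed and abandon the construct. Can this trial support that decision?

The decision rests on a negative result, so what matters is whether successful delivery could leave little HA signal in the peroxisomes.

Delivery here means getting RNA into the organelle, and the trial never measures RNA. Using the carrier as a proxy works only if it lasts about as long inside as its cargo does. Suppose the fusion survives there for minutes and a small RNA for days. Continuous import would then build up a useful RNA pool beside very little protein. Clean markers and three concordant replicates would not distinguish that from failed targeting.

Those lifetimes are hypothetical, and no calculation can tell us the real ones. What experiments have indicated, on an admittedly slender base, is that an HA-tagged protein can give a strong band in leaves and a barely visible one in peroxisomes despite carrying small RNA in efficiently. Switching to an antibody against the protein does not necessarily recover the signal. Whether the carrier is degraded or leaves again has not been resolved.

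Do not abandon the construct on this blot. Take RNA from each preparation and run a northern blot for one abundant small RNA that the protein binds, with total leaf RNA from both lines alongside. If hydroxypyruvate reductase recovery is similar and the RNA reaches peroxisomes only when SKL is present, delivery has worked and you should proceed to sequencing.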